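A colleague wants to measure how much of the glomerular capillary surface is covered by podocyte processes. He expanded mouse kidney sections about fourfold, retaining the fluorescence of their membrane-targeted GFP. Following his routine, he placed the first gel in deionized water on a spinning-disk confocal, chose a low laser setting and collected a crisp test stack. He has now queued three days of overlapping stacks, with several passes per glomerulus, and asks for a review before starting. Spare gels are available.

The main change I recommend is to put 1% (w/w) EDTP in both the expansion water and the imaging water. A crisp first stack says little about the third day. Expansion spreads GFP thinly, each confocal pass bleaches it above and below the focal plane, and it also fades between exposures. Fine processes could disappear from later stacks and be scored as bare capillary. EDTP increases brightness and slows the decline.

First, mix 1 g EDTP with every 99 g of water, and record the pH and refractive index. The reagent is sold as Quadrol and should not be confused with EDTA. Stronger solutions can alter specimen size, and ascorbate or triethanolamine should not be treated as equivalent.

Second, expand the gels in this solution in darkness, exchanging it until size and brightness settle. Thin slices brighten within about an hour, but a thick gel may need longer. Measure the expansion factor afresh, since the value from pure water may no longer apply.

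Third, fill the dish with the same liquid, because plain water would wash the additive out. If the gel needs agarose support, prepare 2% agarose in that liquid and set it at 4 °C.

Fourth, rehearse the full schedule on gels from neighboring sections, as the support for multiday protection is largely qualitative. Compare EDTP, plain water and an EDTP-free solution at matching pH, since the additive is alkaline and GFP is pH-sensitive. For each, divide final by initial background-subtracted intensity, starting after equilibration. Leave some glomeruli unexposed between the first and last images to distinguish standing losses from bleaching, and check gel dimensions again.

Finally, retain the low laser setting, because some bleaching will continue. At the end of the real run, return to the first glomerulus and confirm that its measured coverage has held.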